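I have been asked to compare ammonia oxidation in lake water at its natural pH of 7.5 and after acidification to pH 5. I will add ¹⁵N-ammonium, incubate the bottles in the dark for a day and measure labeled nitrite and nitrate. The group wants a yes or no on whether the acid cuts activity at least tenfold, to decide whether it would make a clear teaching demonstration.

Most people would divide labeled product per day by ammonium's initial label fraction, and that suits this job. I would hesitate over a 10–15% decrease, since in one lake mild acidification gives that much by this calculation and no decrease by nitrite isotope dilution. For an effect so small, I would also measure the final ammonium fraction and recalculate. But my threshold is a 90% loss, and a discrepancy of that modest size cannot make healthy activity look nearly abolished. I will use the initial fraction and compare the rates directly.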